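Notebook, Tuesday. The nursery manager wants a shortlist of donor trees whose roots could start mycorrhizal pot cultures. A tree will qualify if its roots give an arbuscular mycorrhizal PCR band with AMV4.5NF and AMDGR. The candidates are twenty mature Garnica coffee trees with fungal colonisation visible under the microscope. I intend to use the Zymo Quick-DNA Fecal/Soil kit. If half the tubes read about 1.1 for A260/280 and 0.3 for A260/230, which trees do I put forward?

If I dropped those tubes, I would be choosing donors by absorbance and could lose perfectly good trees. Kit extracts of mature, colonised Garnica roots do give the band at those ratios. Switching to CTAB would set me back, because in these roots it reads slightly better yet fails at the same nominal DNA input.

So each low-reading tube gets eight reactions: neat, 1:10, 1:50 and 1:250, each with and without a spike of amplifiable target. I need the spike alone to amplify and my no-template control to stay empty.

A tree with no unspiked band stays pending. If its extract suppresses the spike, I will clean it or re-extract, diluting further first only when 1:250 is still suppressive. If even neat extract leaves the spike untouched, there is little or no target, and I will re-examine the roots and extract again.

I will sequence one product to check its identity. Every tree giving an unspiked band near 300 bp goes on the manager's list, with its working dilution recorded.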